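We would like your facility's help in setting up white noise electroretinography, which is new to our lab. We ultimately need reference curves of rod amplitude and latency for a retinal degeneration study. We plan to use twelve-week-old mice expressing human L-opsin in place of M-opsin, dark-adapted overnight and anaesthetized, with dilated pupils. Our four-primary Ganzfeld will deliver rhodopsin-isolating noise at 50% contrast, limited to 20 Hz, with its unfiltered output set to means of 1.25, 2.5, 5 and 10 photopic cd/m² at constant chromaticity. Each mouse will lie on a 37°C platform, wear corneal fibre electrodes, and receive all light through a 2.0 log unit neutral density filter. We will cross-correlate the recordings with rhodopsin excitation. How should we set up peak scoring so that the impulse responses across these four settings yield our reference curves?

Before choosing peaks, we should check that all four settings will give a rod response. At 1.25 to 10 cd/m², we might worry that adaptation would shrink it as the mean rises, leaving us scoring noise or residual cone signals. But our filter transmits one hundredth, so the eye receives 1.25/100 = 0.0125 up to 10/100 = 0.1 photopic cd/m². The exact rod excitation depends on the spectrum, but that is comfortably below rod saturation, even with dilated pupils.

Could cones still intrude? They respond weakly at these levels, and the L-opsin substitution separates their sensitivity from rhodopsin's, which helps our isolation. Could the light be too dim instead? That seems unlikely with healthy rods and 50% contrast. Rod pathway gain can fall over this range, though, so we shouldn't require amplitude to double at each step.

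We also need to remember that the 20 Hz limit smooths the waveform and can add side lobes. It is the same at every setting, so comparisons hold, but our peaks aren't interchangeable with flash a- and b-waves.

So we can use ordinary peak scoring. We'll record from dimmest to brightest, letting each mean settle, average the repeated sweeps, and normalize the cross-correlation consistently to rhodopsin contrast. From the grand averages, we'll set windows for the first trough, N1, and the following peak, P1, wide enough to cover all four settings. We'll measure N1 from baseline, P1 from the N1 trough, and both latencies from zero lag, then plot means and between-mouse spread against filtered luminance.

We can be fairly confident of one recognizable rod waveform throughout, probably growing and quickening modestly with luminance, though amplitude may level off. Our one precaution is to assign latency only when a peak clears the noise measured at negative lags, since N1 may be small at the dimmest setting.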